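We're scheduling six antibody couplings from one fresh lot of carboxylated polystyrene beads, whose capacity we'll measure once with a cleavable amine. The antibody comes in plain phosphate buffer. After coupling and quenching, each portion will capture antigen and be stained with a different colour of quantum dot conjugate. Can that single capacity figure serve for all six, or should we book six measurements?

Competing amines in the antibody buffer are the usual worry, but plain phosphate has none. More interesting is that a count made on one material will be applied to preparations with an added ingredient. Additions can make a total misleading, as when acids carried in with digested food are credited to the bacteria fermenting it.

With beads, the trouble comes when oleate-capped dots are loaded first. They gather at the surface, probably obstructing carboxyls, and can remove two-thirds of the capacity while raising the titrated total. Such beads need their own reporter assay.

That requires dots to be present during coupling, and yours arrive after quenching. The beads you measure are the same as those you couple. Book one measurement with your normal replicates, use it for all six portions, and optimize antibody input once as usual.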